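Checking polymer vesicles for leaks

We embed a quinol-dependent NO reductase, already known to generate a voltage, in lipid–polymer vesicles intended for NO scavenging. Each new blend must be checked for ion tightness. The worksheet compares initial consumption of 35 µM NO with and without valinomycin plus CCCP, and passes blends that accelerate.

Valinomycin is present in every treated sample, and it can inhibit this reductase, making tight vesicles look leaky. Sensitivity may differ between enzymes, so check ours.

1. Assay each ionophore, and both together, against solvent using detergent-solubilised enzyme. Without a gradient, any slowing is direct inhibition.
2. Treat fresh vesicles with only a non-inhibitory protonophore, trying 10 µM CCCP first. It cannot reverse inhibition by valinomycin already present.
3. Divide the uncoupled by the coupled slope at one NO concentration near 5–10 µM, because high NO can selectively depress the uncoupled rate.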